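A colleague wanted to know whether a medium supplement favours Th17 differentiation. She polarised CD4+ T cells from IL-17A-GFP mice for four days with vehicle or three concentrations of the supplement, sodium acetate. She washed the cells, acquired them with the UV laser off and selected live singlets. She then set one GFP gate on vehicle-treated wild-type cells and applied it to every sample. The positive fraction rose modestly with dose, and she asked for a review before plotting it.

Her gating is appropriate. A shared gate becomes misleading when the added compound is itself fluorescent, as with trans-Ned 19, which can brighten cells in the GFP channel even without UV excitation. In that case, each dose needs a cutoff from GFP-negative cells given the same concentration. Sodium acetate does not fluoresce, so adding more of it contributes no light to the detector. She can keep the single gate and plot the positive fraction against concentration, showing the variation between replicates as usual.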